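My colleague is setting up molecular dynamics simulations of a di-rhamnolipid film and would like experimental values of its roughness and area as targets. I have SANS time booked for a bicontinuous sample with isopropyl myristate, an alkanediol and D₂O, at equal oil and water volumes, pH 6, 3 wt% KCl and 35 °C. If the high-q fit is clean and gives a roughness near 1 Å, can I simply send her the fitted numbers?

Send them marked as apparent. In this system, even clean Porod fits give unusually low roughness and an S/V high for the domain size, so 1 Å would not demonstrate a sharp film.

Fit the peak with Teubner–Strey for the period d and correlation length ξ. Compare your Porod S/V with 14φ(1−φ)/d, taking oil fraction φ = 0.5. An excess beyond fit and background uncertainty shows the discrepancy, though not which area is true. Withhold both film values if a shoulder spans the tail.

Give her d and ξ as the structural results, and ask her not to tune the force field to the film values.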